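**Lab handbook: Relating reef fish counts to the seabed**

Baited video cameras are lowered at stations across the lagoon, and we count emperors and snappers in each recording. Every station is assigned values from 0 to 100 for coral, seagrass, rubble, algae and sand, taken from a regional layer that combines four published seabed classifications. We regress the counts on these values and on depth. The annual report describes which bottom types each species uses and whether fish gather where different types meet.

1. Do not treat the values as percentage cover. They also record how well the four classifications agree, so a uniform but disputed seabed can resemble a boundary.

2. Set out the response directions for all species. Counts that fall with almost every bottom type and rise with none may be following mapping uncertainty.

3. Record the top score in each cell across all seabed classes, even those omitted from the regression. A low top score shows that no class is clearly supported.

4. Chart that score beside predicted abundance, and compare fish-rich stations with all stations sampled. Use this comparison as your yardstick, since there is no agreed cutoff.

5. If fish concentrate where the top score is low, say that abundance peaked where bottom type was uncertain. Claims about avoidance or boundaries must wait, because mixed bottoms, unlisted habitats and wrong labels all fit.

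6. Score the seabed visible in the recordings, or send divers. Only independent observations reveal how much of the mixing is real, whereas a diversity index from the combined layer also rises with disagreement.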